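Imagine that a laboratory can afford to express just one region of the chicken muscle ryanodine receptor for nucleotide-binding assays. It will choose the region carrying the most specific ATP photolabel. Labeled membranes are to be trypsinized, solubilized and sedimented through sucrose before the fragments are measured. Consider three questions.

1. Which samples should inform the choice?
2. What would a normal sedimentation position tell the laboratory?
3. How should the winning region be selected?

1. Use all the fractions, the pellet and a reserved portion of the solubilized digest. Compare input, peak, pooled leftovers and pellet at proportional loads on a single gel, next to equivalents labeled with excess ATP. A competable band that is strong in the input but weak in the peak must be sought in the individual fractions.

2. It would show that a large particle survives, without showing that every piece remains aboard. Rabbit skeletal RyR1 sediments normally after nicking, yet most of a heavily labeled fragment, about an eighth of the subunit, stays higher. Should the chicken receptor do likewise, reading only the peak could send the budget to the wrong construct.

3. Establish which bands come from the receptor, for example by N-terminal sequencing, because the muscle calcium pump also takes up competable label. Then try adding each fragment's competable signal across the gradient, using linear, load-corrected readings, and check the total against undigested receptor. Express the region that leads once label from every location has been counted.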